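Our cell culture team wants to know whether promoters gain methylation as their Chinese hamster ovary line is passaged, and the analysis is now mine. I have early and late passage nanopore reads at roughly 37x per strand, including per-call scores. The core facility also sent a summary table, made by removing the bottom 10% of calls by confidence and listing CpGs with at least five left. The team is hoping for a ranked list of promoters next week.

Before ranking anything, I need to go back to the reads and count which sites never reached that table. For each passage, I'll apply the facility's genome-wide cutoff and strand handling, calling the total at a site N and the number passing V. Within islands, GC bins and each promoter class, I'll divide the number with N ≥ 5 but V < 5 by all sites in the group. Promoters split at an observed-to-expected CpG ratio of 0.6. Anything with N < 5 is a separate coverage gap.

It's tempting to assume 37x leaves plenty of room. However, rejected calls bunch together at certain CpGs, and something like a tenth of island sites could be gone. I have no firm figure for hamster cells. Unmethylated positions seem most vulnerable, so a promoter could look more methylated than it is. Bisulfite data covering the missing positions would let me check.

I'll judge power from promoter values of V, then see whether the ranking holds after removing sites that lost over 10% of their calls.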